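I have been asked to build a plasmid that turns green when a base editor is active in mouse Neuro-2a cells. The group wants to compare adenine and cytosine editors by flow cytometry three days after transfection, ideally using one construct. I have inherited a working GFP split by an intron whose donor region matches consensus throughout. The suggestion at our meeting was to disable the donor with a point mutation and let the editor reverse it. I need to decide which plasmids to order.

My first concern is whether the unedited sensor will be dark. With consensus flanks, changing either donor base alone should leave many cells fluorescent, probably because U1 still pairs and the plasmid is plentiful. The suggested sensor would be on before any editing.

I need two hits, so I will change both donor bases. One edit then only has to reach a tolerated single mutant, without restoring the canonical donor. If I choose the substitutions so that each editor repairs a different position, one construct can serve both.

I will order several off candidates and their expected edited products, then transfect them without editor, beside the parent and with a transfection marker. I will keep pairs with a background-level off state and a strong on state. The rule comes from one intron, so I cannot skip this in Neuro-2a.

My editing signal will be percent positive with editor divided by percent positive for the cloned on state, identically gated, with intensity reported too. Nickase alone must give no signal. Finally, I will sequence edited reporters and clone and test any bystander products, because nearby exon edits can destroy fluorescence.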